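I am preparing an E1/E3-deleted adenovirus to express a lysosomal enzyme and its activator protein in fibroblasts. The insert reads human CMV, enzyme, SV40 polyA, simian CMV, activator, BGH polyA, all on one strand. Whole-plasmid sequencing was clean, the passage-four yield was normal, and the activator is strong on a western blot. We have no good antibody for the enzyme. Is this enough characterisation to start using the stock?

Tandem human and simian CMV promoters can recombine in a growing adenovirus even though they are only about 61% identical. Short matching stretches are probably enough, and different polyA signals do not prevent it. The intervening gene, your enzyme, can almost vanish within three passages. Your checks would miss this because the plasmid can be stable in bacteria, and the deleted virus still grows and makes activator. Here is what I would do.

1. Start a replacement that pairs human CMV with human EF1α, keeping your two polyA signals. Using unrelated promoters matters more than anything else here and justifies somewhat lower expression.

2. If both proteins really need CMV, make two single-cassette vectors and titrate the mixture. This is suitable only if some fibroblasts can receive just one gene.

3. For your present stock, draw the expected deletion product, in which one hybrid promoter drives the activator. Pick digests that tell it from the full genome, including one that cuts out the enzyme gene on its own fragment.

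4. Extract DNA from purified passage-four virus and digest it in parallel with the plasmid. Look for additional bands and an enzyme fragment that is weak compared with the backbone bands.

5. Measure enzyme gene and backbone copies in both DNAs by qPCR or digital PCR. The retained fraction is (enzyme/backbone in virus) divided by (enzyme/backbone in plasmid). Treat this as an upper limit on the intact fraction when dosing, since a genome can carry the amplicon and still be rearranged. Retire the stock if the loss is substantial.

Until you have those results, work on the basis that only a small minority of genomes may be complete. The evidence for this promoter pair is sparse and qualitative, so nobody can give you a deletion rate or a safe identity cutoff. Run steps 3 to 5 on the EF1α version as well.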